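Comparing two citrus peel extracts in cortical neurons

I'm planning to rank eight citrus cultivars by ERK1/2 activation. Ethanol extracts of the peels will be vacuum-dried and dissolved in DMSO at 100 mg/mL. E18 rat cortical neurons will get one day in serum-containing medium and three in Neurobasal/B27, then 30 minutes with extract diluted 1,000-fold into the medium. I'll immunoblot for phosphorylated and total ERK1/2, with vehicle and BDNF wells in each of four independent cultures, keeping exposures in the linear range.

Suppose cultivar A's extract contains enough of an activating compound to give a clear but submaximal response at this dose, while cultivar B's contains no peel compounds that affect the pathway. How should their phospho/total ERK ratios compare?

Let's follow a neuron through the treatment. It has spent three days in Neurobasal/B27, so the serum stimulus is long gone, although insulin in the supplement maintains some basal signalling. The plate comes out briefly, and extract arrives at 100 µg/mL with 0.1% DMSO. We aren't replacing the medium, so there is no burst of fresh growth factors. Any small ERK response to cooling, mixing or solvent also occurs in the vehicle wells.

Could the bulk of B's extract disturb the cell anyway? Even if it were all sugar, we would add only about 0.5 mM solute to medium of over 200 mOsm. A few percent potassium would add roughly 0.1 mM to about 5 mM, far short of a depolarising stimulus, and the buffer easily absorbs the organic acids. Our neuron barely notices.

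With A, it meets the activator continuously until lysis. Phosphorylation rises within minutes, we know the response is submaximal, and half an hour is too short for total ERK to change much.

We should therefore see a clearly higher phospho/total ERK ratio for A than for B, with B at about the vehicle baseline rather than zero. A will probably sit below a strong BDNF response, and the comparison should rank the two correctly at this dose and time.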